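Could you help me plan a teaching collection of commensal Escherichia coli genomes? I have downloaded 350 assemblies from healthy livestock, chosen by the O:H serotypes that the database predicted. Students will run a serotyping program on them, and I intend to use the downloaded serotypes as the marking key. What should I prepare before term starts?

Rebuild the key by running the database's typing program yourself, recording its version and settings. Stored predictions may not reproduce, so sound student answers could lose marks. This caution comes from Salmonella, so measure your own agreement as matches divided by genomes compared.

Group disagreements by antigen. For each, build a tree of fliC or the O-antigen genes with confirmed references, and separately cluster cgMLST profiles and gene content. Change the key where your calls, tree and clusters agree, and leave unresolved genomes ungraded. Avoid breaking ties with a nearest relative's serotype, because close relatives can carry different antigens.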